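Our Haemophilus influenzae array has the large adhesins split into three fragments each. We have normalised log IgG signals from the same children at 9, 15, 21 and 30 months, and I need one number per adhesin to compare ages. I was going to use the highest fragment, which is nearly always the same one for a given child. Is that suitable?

Check whether the fragments move together with age, and if the highest stays flat while others change, average all three log signals, including the highest. A fragment that starts high, perhaps saturated, wins at every visit and hides changes beneath it, so a consistent winner proves little. Correlate fragment pairs across visits within each child, average over pairs and children, and flag bright adhesins that correlate no better than background proteins. Evidence for this pattern is limited, so confirm it by plotting each fragment against age before changing your score.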